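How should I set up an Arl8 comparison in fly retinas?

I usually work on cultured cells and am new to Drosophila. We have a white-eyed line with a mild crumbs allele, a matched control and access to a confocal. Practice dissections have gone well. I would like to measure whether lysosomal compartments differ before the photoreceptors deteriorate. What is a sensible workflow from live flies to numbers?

The biggest decision is the lighting while the flies are alive. Give them bright days and fully dark nights. Unpigmented eyes tempt people to use a few hundred lux, but this phenotype needs light, probably to drive rhodopsin into the degradative pathway, and you could miss it. Nonstop bright light also fails, because controls then develop clusters.

1. Set 12 hours at 2,100–2,500 lux and 12 hours of darkness, at 25°C. Take the reading at the vials and feed a diet containing carotenoids.
2. Keep adults there for five days. Ten also works and leaves this mutant intact.
3. Always dissect about six hours after the lamps come on, handling both lines in parallel.
4. Examine controls for rows of Arl8 compartments beside the rhabdomere bases. Missing rows with few clusters suggest too little light. Abundant large clusters suggest too much, or interrupted nights. Adjust and repeat if necessary.
5. Use phalloidin to establish that mutant rhabdomeres are undamaged.
6. Trace longitudinal ommatidia in a channel other than Arl8, spacing slices by at least 1 µm. Set the spot threshold at the region's mean plus five standard deviations.
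7. Calculate mean spot size and intensity per stack, then divide by the same experiment's control mean. Expect both to rise in mutants, with no useful difference in number or aspect ratio. Do not count stacks from one retina as separate replicates.
8. Include siblings housed in darkness or raised without carotenoids, in which the increase should vanish.

This recipe has a narrow basis of one allele in one lab, and failure under dim lamps is inferred, so take step 4 seriously. Recalibrate for pigmented eyes, stronger alleles, different lamp spectra or other genes. Some mutants degenerate within ten days at 1,200–2,000 lux despite dark nights, while some show other endolysosomal defects in room light. Finally, enlarged compartments alone do not demonstrate faulty degradation or explain later cell loss.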